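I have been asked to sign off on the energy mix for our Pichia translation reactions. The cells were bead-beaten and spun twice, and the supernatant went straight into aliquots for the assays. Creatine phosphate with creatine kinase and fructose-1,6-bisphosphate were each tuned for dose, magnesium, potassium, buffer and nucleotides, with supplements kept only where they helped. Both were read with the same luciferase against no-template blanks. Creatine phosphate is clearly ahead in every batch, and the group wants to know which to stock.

These readings arise when an energy source regenerates the ATP spent on making luciferase. Creatine phosphate does that through the kinase we add, while fructose-1,6-bisphosphate (FBP) does it through the extract's own glycolysis. A poor FBP result can therefore mislead when the extract has been gel-filtered or dialysed, which probably strips out small molecules that glycolysis needs. In that case I would remake the lysate without desalting before rejecting FBP.

Our supernatant went straight from the centrifuge into aliquots, though. There was no step at which those molecules could have been separated out, so FBP has already been tested in crude lysate. Each source also had its own tuning, the reporter was the same, and nobody left in an unhelpful supplement.

I can take the ranking at face value. I will subtract the blanks, calculate the ratio of the two yields within each batch, and report its average and spread. Then I will recommend stocking creatine phosphate and creatine kinase, to be used at the concentrations already worked out.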